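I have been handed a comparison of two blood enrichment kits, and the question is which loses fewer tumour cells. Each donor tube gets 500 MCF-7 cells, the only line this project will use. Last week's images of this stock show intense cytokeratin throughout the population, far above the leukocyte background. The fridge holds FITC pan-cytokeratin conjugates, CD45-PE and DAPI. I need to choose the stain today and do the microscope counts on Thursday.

The one-step conjugate cocktail is the natural first choice, so is there any reason for me to avoid it? It can miss most cells when cytokeratin is sparse, whatever its isoform coverage. With weak or unknown expression I would use unlabelled primaries, a bright subclass-specific secondary and CD45 of a different subclass. But my only targets are uniformly bright, so amplification should add little to the count. I will fix, permeabilise and stain directly, count nucleated cytokeratin-positive cells lacking CD45, and compare the kits on 100 × detected / 500.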